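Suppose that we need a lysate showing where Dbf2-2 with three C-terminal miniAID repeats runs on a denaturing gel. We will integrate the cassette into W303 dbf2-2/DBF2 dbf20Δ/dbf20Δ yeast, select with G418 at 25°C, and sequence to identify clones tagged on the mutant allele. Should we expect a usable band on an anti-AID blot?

This joins a tag to an enfeebled protein, and tags can disturb their carriers. The bacterial shell proteins CcmK3 and CcmK4, for example, appear to associate poorly when both are C-terminally tagged, for reasons only partly understood.

For lost activity to spoil this job, either the cells or the measurement must depend on it. Haploid dbf2-2 dbf20Δ cells do depend on it. One or three repeats kill them uninduced, probably by weakening the kinase, so they need the downstream bypass CDC14-TAB6-1 first, after which galactose plus auxin still stops the three-repeat strain.

Our strain, however, is a diploid with an untouched wild-type DBF2. The fusion may well work badly, but the other copy supports growth, and migration on a denaturing gel requires no kinase activity. Expect viable clones and a band above the size of untagged Dbf2. Transform directly, grow a verified clone in YPD and prepare the lysate as usual.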